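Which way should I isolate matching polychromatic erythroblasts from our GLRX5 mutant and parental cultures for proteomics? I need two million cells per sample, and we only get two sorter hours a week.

I'd match harvests by morphology, then sort only if a pilot validates your gates. GLRX5 deficiency disturbs heme synthesis and iron regulation, which may lower both CD49d and CD71 without advancing maturation, so identical gates could collect younger mutant cells. Assuming these are human cultures:

- Find each culture's polychromatic peak on cytospins, scoring nuclear condensation and size blind, since poor hemoglobinization alters color. If the mutant lags, start the parental culture later.
- Remove dead cells beforehand, adding CD235a beads only if many cells are nonerythroid, since beads won't resolve stages. Avoid annexin-based kits, which may remove stressed mutant cells.
- Pilot sort live CD235a-positive singlets into several Band 3 versus forward scatter windows. These may shift too, so choose each genotype's gate by cytospin. Add CD49d only if it tracks morphology.
- Use a 100 µm nozzle at about 5,000 events per second. With 30% targets and 70% recovery, two million cells takes roughly 30 minutes.

Sort one mutant and parental pair weekly for four weeks. Wash three times in protein-free PBS, snap freeze, and process all pellets together. Hemoglobin content may differ substantially, so normalize on nonglobin proteins.

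If targets are below about 15%, enrich on Percoll first, checking fractions separately because poorly hemoglobinized cells may band differently. If both cultures already reach about 80% polychromatic cells, or no gates match, timed harvests without sorting are reasonable for detecting large effects. Include an earlier parental harvest no more mature than the mutant, to test whether delay explains your hits.

Ask your facility whether they really need two million, as low-input preparations often work with 200,000 or fewer.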